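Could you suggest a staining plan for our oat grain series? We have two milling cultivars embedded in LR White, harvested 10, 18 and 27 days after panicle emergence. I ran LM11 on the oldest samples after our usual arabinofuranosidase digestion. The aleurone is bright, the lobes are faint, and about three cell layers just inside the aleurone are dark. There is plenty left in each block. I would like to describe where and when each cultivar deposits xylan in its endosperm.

Build your map from sections treated with NaOH. LM11 binds only the xylan it can reach, and in differentiated oat the layers under the aleurone can stay dark after arabinose removal yet label strongly after alkali. The likely obstacle is acetyl groups, which your enzyme leaves in place.

1. Cut serial sections from each cultivar and age. Swell them in 2 M urea for 30 minutes and wash well in PBS.
2. Pilot the NaOH, starting at 0.1 M for 30–60 minutes at room temperature. Vary strength and time, and keep the gentlest condition at which signal levels off with sections intact and attached.
3. Give neighboring sections arabinofuranosidase or buffer alone. Add a lichenase comparison to see whether mixed-linkage glucan limits access.
4. Rinse to neutrality in PBS, for example with three five-minute washes, and block for 30 minutes in PBS with 1% BSA.
5. Apply LM11 in blocking buffer for at least an hour at room temperature, then overnight at 4 °C. Wash and detect with your usual secondary antibody.
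6. On additional unmasked sections, confirm that xylanase digestion and preincubation of LM11 with wheat arabinoxylan each eliminate the signal.
7. Photograph all treatments at the same settings and compare each region, especially those dark layers. A brighter aleurone does not show that its neighbors are accessible.

Do this at all three ages, since masking can make deposition seem to start much later than it does. Weak maternal tissue labeling, or substantial xylan by chemical analysis in a dim region, suggests that some is still hidden.

The support for this approach is qualitative imaging, so let your adjacent sections confirm it for each cultivar. Report location without converting brightness into content. NaOH also cleaves ferulate esters and loosens walls, so a gain does not prove acetylation. Leave it out if you later probe ester-dependent epitopes.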